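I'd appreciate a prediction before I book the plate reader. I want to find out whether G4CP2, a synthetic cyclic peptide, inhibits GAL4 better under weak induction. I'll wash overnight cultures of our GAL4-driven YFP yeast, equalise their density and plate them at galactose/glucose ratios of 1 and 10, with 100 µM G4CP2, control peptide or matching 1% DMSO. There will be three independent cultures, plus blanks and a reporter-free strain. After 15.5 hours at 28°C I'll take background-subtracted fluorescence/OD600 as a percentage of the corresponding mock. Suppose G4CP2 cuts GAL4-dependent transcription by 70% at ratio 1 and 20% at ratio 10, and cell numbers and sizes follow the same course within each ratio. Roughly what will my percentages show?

I'll trace the signal from transcript to plate reader. Less GAL4-dependent transcription gives proportionally less YFP message and protein. That protein matures, persists and is shared among daughter cells, so the endpoint reflects production accumulated over the run. Maturation is short relative to 15.5 hours and should be similar in treated and mock wells, so a sustained cut in transcription should carry through almost proportionally.

I do wonder about fluorescence that the peptide cannot affect. Washing leaves any existing YFP inside the cells, and yeast also autofluoresce. An uninduced overnight culture should bring little YFP, however, and several doublings will dilute it further. The reporter-free strain lets me subtract autofluorescence, which matters most at ratio 1, where the signal is weaker. If leftover background made up a tenth of the mock signal, 30% would read as 37%. It would have to make up about 70% to erase the contrast between ratios, which is unlikely with measurable induction and that subtraction.

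Next I consider the denominator. A peptide that slowed growth or changed cell size could alter both YFP dilution and OD600. Here, though, numbers and sizes follow the same course within each ratio, so those effects cancel against the corresponding mock. Growth differences between the two sugar mixtures also drop out, because each has its own reference.

I therefore expect G4CP2 to read roughly 30% of mock at ratio 1 and 80% at ratio 10, with an inactive control peptide near 100% in both. Subtract the medium blank from both readings, then subtract the reporter-free strain's fluorescence per OD in the matching medium, and set the gain so that the ratio 10 mock does not saturate. I would book the reader, as the experiment should show stronger proportional inhibition under weak induction.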